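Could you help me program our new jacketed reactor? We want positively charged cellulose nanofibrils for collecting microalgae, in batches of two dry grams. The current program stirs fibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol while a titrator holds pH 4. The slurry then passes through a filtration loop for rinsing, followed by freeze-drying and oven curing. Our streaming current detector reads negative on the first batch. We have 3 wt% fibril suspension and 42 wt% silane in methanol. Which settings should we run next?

The setting that matters most is the titrator's, which should be pH 8. The customary pH 4 keeps silanols stable so that an oven can condense them later. Your loop rinses the fibrils first and can carry off essentially all the silane, just as centrifuge washing would. A day near pH 8 gives a deposit that survives rinsing, probably because condensation happens in the reactor.

1. Stir 66 g of suspension with 266 mL methanol for 30 minutes, with fume extraction.
2. In another vessel, add 166 mL silane solution to 666 mL water. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
3. Combine the liquids, restore pH 8, and stir for 24 hours with the jacket heating off.
4. Rinse thoroughly with water, watching for filter blockage, and freeze-dry.
5. Cure at 110–150 °C for one to three hours. The best conditions are unknown, so begin at the gentle end.
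6. Wash a portion with ethanol and compare it with untreated fibrils. Look for infrared bands near 2850 and 1467 cm⁻¹ and a reversal of charge. Confirm the sign by zeta potential, since loose cationic material can coat your detector.
7. Examine redispersed product by electron microscopy. Expect incomplete redispersion and some particles roughly 10 µm across, presumably silane that has condensed with itself.

These checks show whether the silane stays, but they cannot tell bonds to cellulose from deposited polysiloxane.

The recipe supplies about 60 mmol of silane per gram of cellulose. Smaller doses are untested, so run them beside the full dose at pH 8 before economizing. Adding more reagent to the old program is unlikely to help, because even a large excess washes out after treatment at pH 4.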